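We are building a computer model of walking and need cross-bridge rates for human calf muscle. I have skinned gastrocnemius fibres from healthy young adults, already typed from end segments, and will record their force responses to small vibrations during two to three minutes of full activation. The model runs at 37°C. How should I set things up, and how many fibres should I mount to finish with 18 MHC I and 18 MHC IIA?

Most people would first cool the bath or triple the fast fibres, expecting heat to ruin them. That fragility seems protocol-dependent, so tripling probably wastes tissue, while cooling gives your model the wrong rates. Clip onto glutaraldehyde-fixed ends, give one maximal activation at 15°C, then relax and warm to 37°C. Vibrate by only 0.05% of fibre length. Expect roughly 5% exclusions in either type. Allowing 12% means mounting 18/0.88, or 21, of each. That allowance is borrowed from older adults' thigh muscle, so check how many of your first fibres lose over 10% of their tension.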